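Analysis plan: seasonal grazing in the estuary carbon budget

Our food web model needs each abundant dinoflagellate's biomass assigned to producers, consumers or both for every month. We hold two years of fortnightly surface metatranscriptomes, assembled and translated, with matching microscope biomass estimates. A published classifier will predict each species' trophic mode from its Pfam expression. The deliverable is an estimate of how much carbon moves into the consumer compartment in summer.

We will bin species separately against two reference databases, and move biomass between compartments only where the shift appears with both and fits pathway expression. A bin collects only transcripts resembling its reference, so reference gaps look like silent genes. The same reads and classifier can therefore yield a summer consumer with one database and a permanent producer with another. Bootstrapping reads would leave this error hidden in the budget.

1. We will check EukProt and PhyloDB for our species, add transcriptomes for missing local taxa, and record shared sources, which make agreement less informative.
2. We will search the proteins against each database with identical settings, binning best hits above 90% identity. This cutoff is an unvalidated starting point.
3. For each species, sample and database, we will build a Pfam profile, retain the model's features, fill absences with zeros and apply the training scaler. Only profiles passing the model's completeness rule, such as more than 800 expressed Pfams, will be classified.
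4. We will take monthly majority calls within each database and plot them side by side, marking insufficient data separately from disagreement. Conflicts will prompt a comparison of contigs and detected features.
5. Within each bin, we will sum transcripts per million by KEGG pathway, comparing photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy over time. Catabolism only suggests feeding, since phototrophs also use it.
6. We will check agreed calls against those pathways and known biology too, because both databases can mislead or miss mixotrophy.

For unresolved species, we will calculate the budget under each plausible assignment and report the range. Evidence for database effects covers few taxa and does not identify a better reference, so neither gets priority. The carbon transfer will remain a prediction until feeding is measured.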